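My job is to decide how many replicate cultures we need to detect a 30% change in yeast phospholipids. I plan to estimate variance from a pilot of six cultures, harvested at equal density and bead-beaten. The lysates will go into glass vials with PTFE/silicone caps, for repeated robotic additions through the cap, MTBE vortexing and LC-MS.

That pilot would include a liner that is perforated and then washed. Whenever an inert skin splits, the solvent starts sampling the material it was meant to hide.

The needle will fracture the PTFE, letting MTBE leach the silicone. I expect that with yeast as with plasma, since the source is the cap. If the resulting ion suppression varies between vials, I'll count it as biological scatter and order too many cultures.

So the closure must be settled before the pilot. I'll use bare PTFE discs, which should reduce polysiloxanes at least a hundredfold, with a conical side-port needle to avoid the coring that blunt ones cause. The discs don't reseal, so labeled standards go in before extraction and the queue stays short and at 4°C. I'll check fully pierced, vortexed blanks for the 74.019 Da series, and only then estimate the variance.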